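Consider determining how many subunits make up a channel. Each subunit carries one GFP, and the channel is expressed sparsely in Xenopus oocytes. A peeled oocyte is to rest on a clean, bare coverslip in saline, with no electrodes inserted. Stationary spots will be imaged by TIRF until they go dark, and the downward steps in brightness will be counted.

The choice of surface matters when an experiment imposes voltage steps. An oocyte's underside clamps slowly on bare glass, making optical responses look too slow, and a polyethylenimine coating is then used to speed it up. Here, however, the voltage is not being controlled. Each step marks the bleaching of a fluorophore, and clamp speed cannot affect how many there are. Use the bare coverslip as planned, tally the steps per spot and infer the subunit number from their distribution, allowing as usual for GFP molecules that never fluoresce.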